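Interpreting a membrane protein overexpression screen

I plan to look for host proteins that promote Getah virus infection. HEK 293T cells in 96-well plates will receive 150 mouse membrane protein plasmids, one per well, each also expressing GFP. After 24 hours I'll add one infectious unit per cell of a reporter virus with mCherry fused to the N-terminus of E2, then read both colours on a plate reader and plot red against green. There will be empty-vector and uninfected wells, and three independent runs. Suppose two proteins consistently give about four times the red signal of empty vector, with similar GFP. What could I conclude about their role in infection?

The red channel measures accumulated mCherry-E2 across the well. At one infectious unit per cell, the inoculum should contribute little compared with newly made protein, so extra virions merely sticking to cells are unlikely to give a fourfold rise. Differences in cell number or green bleed-through are also poor explanations, given similar GFP and the uninfected background wells. A protein with no effect on infection should therefore sit near empty vector.

The tag deserves consideration because E2 binds receptors, and mCherry could alter attachment. However, every well receives the same virus, so a general fitness cost is shared. A false hit would require a protein to recognise mCherry or selectively rescue a defect caused by it. That is possible, but less likely than an effect on the virus's normal cycle, and testing the two hits with untagged virus would settle it.

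The reasonable conclusion is that both proteins promote Getah reporter virus infection when overexpressed in HEK 293T cells, making them good candidate proviral host factors. The signal combines entry, replication, protein production and any spread, so it does not identify them as receptors or show that they are required at natural levels. Binding and internalisation assays would address the step affected, and knockout in susceptible mouse cells would test the requirement.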